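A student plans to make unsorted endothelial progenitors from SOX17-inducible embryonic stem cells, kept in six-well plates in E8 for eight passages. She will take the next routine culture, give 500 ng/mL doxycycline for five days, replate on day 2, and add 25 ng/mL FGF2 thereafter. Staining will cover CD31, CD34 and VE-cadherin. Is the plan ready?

She is drawing directly on an everyday stock, and whatever state routine growth has established can persist into an experiment. Yeast's ADH2 promoter illustrates this, working well in ethanol-raised cells but poorly after glucose runs out in minimal medium, possibly through restricted protein synthesis.

Trouble requires an unfavourable history, however. For this conversion, that means entering induction without E8 adaptation, as from mTeSR1, which tends to give 50–65% purity instead of about 90%. Her eight passages in albumin-free E8 already provide the recommended preparation. She should induce the next culture as written and choose her harvest from the usual staining on days 5–8.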